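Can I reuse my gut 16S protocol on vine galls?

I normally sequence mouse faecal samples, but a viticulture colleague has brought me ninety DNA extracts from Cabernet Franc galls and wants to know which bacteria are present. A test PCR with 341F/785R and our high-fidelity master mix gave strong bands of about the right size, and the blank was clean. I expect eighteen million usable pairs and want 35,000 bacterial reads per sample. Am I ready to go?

Not yet, because those bands are probably mostly grapevine. Your primers copy chloroplast and mitochondrial genes too, and filtering afterwards cannot recover the wasted depth.

One chloroplast mismatch at the very tip of the reverse primer can get rid of nearly all chloroplast reads, without blockers. The catch is your master mix. High-fidelity enzymes generally chew off a mismatched 3′ base and then extend normally. An unexplained exception exists for galls, and labs' experiences are mixed, so build in protection and check it yourself.

1. Download the vine's two organelle small-subunit genes and align your primers. Pick a reverse primer endpoint that is conserved in bacteria but differs in chloroplast.
2. **Order it with a phosphorothioate bond between the last two bases, or amplify with non-proofreading Taq.** One bond stops editing by Q5, KAPA HiFi and Phusion.
3. Query a 16S database, tolerating no mismatches in the last five positions. Expect to sacrifice almost all Cyanobacteria and some coverage of Chloroflexi, Planctomycetes and Synergistetes. If your colleague needs those, use something else.
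4. Do a single PCR with adapters already on the primers, then purify from a gel. A starting point for NEBNext is 98°C for 30 seconds, 58°C for 30 seconds and 65°C for a minute, for 30 cycles. Adjust for your enzyme, especially Taq, which needs gentler denaturation.
5. Sequence a few typical extracts with the original and redesigned primers. Use grapevine references to confirm organelle reads, and count chloroplast, mitochondria and bacteria individually. Chloroplast should all but vanish. Otherwise, troubleshoot the mismatch, protection and polymerase.
6. Size the pool using N = R × f / (D × s), meaning usable pairs times the lowest pilot bacterial fraction, over desired depth times a pooling margin.

Only after step 5 succeeds is 30–90% bacterial reads a reasonable working guess. Most other reads will be mitochondrial, so consider blocking those if depth suffers. With f = 0.3 and s = 1.5, your run holds about 102 samples. That guess rests on limited evidence, so trust your pilot if it comes out lower.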